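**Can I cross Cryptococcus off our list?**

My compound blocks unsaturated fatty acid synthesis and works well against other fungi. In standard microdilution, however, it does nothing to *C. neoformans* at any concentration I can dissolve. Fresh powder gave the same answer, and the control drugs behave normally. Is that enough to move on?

**Best answer:** Not until you have tried 5% CO2. Standard plates sit in air, but tissue is much richer in CO2, which alters cryptococcal membranes and can reveal activity in an inhibitor like yours. Normal controls will not warn you.

Inoculate two identical plates and give them 72 hours at 35°C, one in air and the other in 5% CO2. Score each against its own healthy drug-free wells. Pursue the species if potency under CO2 nears that against your susceptible fungi, and move on if neither plate responds. Precedent is limited, so let your plates decide.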